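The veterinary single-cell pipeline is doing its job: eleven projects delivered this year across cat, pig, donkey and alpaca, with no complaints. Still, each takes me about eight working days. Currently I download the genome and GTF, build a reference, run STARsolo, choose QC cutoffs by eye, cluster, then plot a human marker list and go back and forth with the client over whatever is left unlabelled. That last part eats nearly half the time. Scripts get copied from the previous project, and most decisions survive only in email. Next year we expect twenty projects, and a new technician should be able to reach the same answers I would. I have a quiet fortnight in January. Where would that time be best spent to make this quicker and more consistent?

Spend most of the fortnight on annotation, since it takes nearly half your time and depends most on your judgement. Your eleven finished projects are the raw material.

I'd give the first two days to references. Freeze one genome, GTF and STAR index per species, with a mitochondrial gene list and a human orthologue table from Ensembl, or OrthoFinder where coverage is poor. Some clusters probably go unlabelled because their markers hide behind LOC numbers or have truncated 3' annotations, so record which markers are actually detectable.

Occasionally a marker is counted under another gene's name, as mast cell tryptase appears to be under RET in one horse annotation. When a strong marker is missing, have the technician scan the expected cluster's top genes for surprising names and align their proteins with the human marker, checking length and key residues. Record supported corrections in the orthologue table, for that species and release only, before transferring labels.

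Spend the next four days building a marker library by species and tissue from your final objects and emails. Give each cell type a standard name, positive and negative markers, and notes on past decisions, including doublets and stressed cells. Use those objects as SingleR references for first-pass labels. For unfamiliar tissues, use a human atlas or CellTypist through one-to-one orthologues, trusting broad lineages more than subtypes.

Take two days to move the scripts into one Git repository with pinned software, plus a config file and decision log per project. Start QC at three median absolute deviations per sample on log counts, log genes and mitochondrial percentage. Allow overrides with a written reason, as neutrophils are easily lost. Nextflow can wait unless launching jobs becomes the bottleneck.

Use one day to shorten the client exchange. Write an intake form asking for expected populations and the detail needed, and a report showing each cluster's proposed label, evidence and confidence. Offer one review meeting, with unresolved clusters keeping a broad label.

On the last day, have the technician or a colleague annotate an old project from the instructions alone, with that project removed from the reference. Wherever you disagree, add a rule. Halving annotation time would save nearly forty days across twenty projects.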